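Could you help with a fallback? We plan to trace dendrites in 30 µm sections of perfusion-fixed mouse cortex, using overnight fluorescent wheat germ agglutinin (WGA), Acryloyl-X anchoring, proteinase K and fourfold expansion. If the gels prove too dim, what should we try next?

Most people would blame penetration, but your sections are thin enough to make that unlikely. I would ask how the stain survives digestion, since a treatment meant for one material also removes whatever is poorly secured. Harvesting heart cells with protease, for instance, probably strips the dish's adhesive coating too.

Your vulnerable layer is WGA. Acryloyl-X attaches through lysines, and WGA has few, which probably explains why even a bright stain can wash out, leaving dendrites apparently unlabeled.

Labs report mixed results, so compare one region's total signal before and after expansion, and pilot this alternative alongside from the start. Stain overnight with biotinylated WGA (try 5–20 µg/mL), wash, and apply acrylamide-modified streptavidin (10–20 µg/mL) overnight before anchoring and gelation. It joins the gel and holds the pattern. After digestion, wash out the protease and add 1 µM biotin-coupled fluorophore overnight, then wash and expand.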